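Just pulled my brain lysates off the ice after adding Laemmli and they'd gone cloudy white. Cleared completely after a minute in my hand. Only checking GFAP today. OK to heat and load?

Yes, go ahead and heat and load. That was SDS coming out of solution in the cold, which is why it cleared in your hand. It does no harm to the protein and won't affect your GFAP blot.

Heat at 95°C for five minutes, let the tubes cool on the bench, and spin for a minute at room temperature. Keep them off the ice from here, or they'll cloud again. Frozen leftovers will do the same, so warm and mix them until clear before loading.

GFAP runs at about 50 kDa and is abundant in brain, so 5 to 10 µg per lane is usually plenty. Start with a short exposure, since it saturates easily.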